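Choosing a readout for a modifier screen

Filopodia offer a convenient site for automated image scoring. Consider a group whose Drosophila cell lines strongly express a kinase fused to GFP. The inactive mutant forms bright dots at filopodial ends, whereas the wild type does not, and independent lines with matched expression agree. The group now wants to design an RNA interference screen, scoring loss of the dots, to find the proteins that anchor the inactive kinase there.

The first design task is to establish that the dots occur without GFP. Otherwise, the entire screen may identify genes that affect only an artificial fusion. Weak attraction between GFP molecules is a proposed way for such dots to arise once a protein is locally abundant. A kinase that restrains its own delivery would escape, making the artifact appear mutant-specific in every line, however well total expression is matched. How often this occurs is unknown.

Identify the GFP variant, and replace it in both constructs with an unrelated monomer such as mCherry, changing nothing else. Check the new wild type for activity. In similarly expressing lines of all four constructs, measure mean intensities and calculate (tip − background)/(shaft − background). An unenriched tip scores about one.

Adopt this ratio as the screening readout only if it separates mutant from wild type with both tags by more than the lines vary. Dots seen with GFP alone are a likely artifact. Because mCherry can also distort localization, stain the untagged mutant, preferably at endogenous levels, to decide a conflict before ordering the library.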